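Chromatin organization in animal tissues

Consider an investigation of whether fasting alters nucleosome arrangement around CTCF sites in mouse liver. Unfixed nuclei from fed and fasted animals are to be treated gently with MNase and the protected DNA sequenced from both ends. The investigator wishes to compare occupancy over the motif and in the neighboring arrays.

The natural first move is to pool 130–200 bp fragments, yet central fragments at CTCF sites can overlap this interval. Their approximate length of 122–137 bp reflects averages from one human iPSC line and its neural progenitors, and may not apply to liver. Plot length against position first. If overlap appears, profile arrays at roughly 162–188 bp and examine the center separately, since fragile nucleosomes could be filtered away. Laboratories reach conflicting results on whether the center holds factor or nucleosome, so assign it only after H3 and CTCF ChIP in both feeding states.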